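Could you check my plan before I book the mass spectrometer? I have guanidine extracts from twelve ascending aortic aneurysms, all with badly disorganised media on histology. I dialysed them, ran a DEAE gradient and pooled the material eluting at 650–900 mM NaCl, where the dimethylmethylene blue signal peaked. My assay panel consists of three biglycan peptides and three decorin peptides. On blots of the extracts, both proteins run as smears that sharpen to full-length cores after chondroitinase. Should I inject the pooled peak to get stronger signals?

Yes, use the pooled peak. High-salt fractionation costs signal when proteolysis has separated the measured domain from its glycosaminoglycans. That happens to versican and aggrecan G1 in aneurysms, where the freed fragments elute early. Your targets, however, are biglycan and decorin, and your blots show full-length cores with their chains attached. They should stay bound until high salt while much of the other protein washes away. Deglycosylate the pools, digest them with trypsin and inject equal peptide amounts as usual. You can expect severalfold stronger signals than the extracts would give.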